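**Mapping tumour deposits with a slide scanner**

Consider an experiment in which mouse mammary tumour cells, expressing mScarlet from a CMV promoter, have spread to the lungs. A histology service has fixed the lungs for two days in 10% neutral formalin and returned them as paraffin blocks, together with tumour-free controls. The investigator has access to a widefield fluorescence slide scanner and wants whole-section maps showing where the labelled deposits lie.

The significant detail is the pairing of mScarlet with a strong promoter. A cell loaded with this protein can lose much of its fluorescence during embedding and still outshine the surrounding lung, as is also true of TagGFP2. A widefield scanner can record that remainder just as a conventional microscope does. Sending every slide for immunostaining turns about an hour of preparation into two days, and heat retrieval may extinguish the surviving signal. Begin with a direct scan.

1. Cut 5 μm sections from tumour-bearing and control blocks, reserving consecutive sections.
2. Heat the slides at roughly 60°C, removing them once the wax melts.
3. Immerse them in xylene twice, for 3 minutes each time.
4. Pass them through 95% ethanol, 75% ethanol and distilled water, allowing about 3 minutes per bath.
5. Coverslip with an aqueous DAPI antifade medium, omitting retrieval, blocking and antibodies.
6. Focus on the nuclei and scan the red channel without delay. Keep the brightest deposit just short of saturation, and lock those settings for the controls.

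Genuine signal conforms to cell boundaries and is distinctly brighter than equivalent control tissue. Acquire a green channel as well, since objects bright in both colours are probably autofluorescent.

Immunostain a reserved section whenever the scan is blank or doubtful, or when faint cells must be counted. A dark scan cannot establish that a lung is free of labelled cells.

Support for this approach is qualitative and limited to two strongly expressed reporters in lung. Experience elsewhere is inconsistent, and high expression is no guarantee: histone-tagged eGFP and zsGreen can lose most or all of their fluorescence in paraffin. Validate your own material by scanning a known positive block and immunostaining the next section. Agreement supports the maps, whereas many additional stained cells reveal undercounting.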